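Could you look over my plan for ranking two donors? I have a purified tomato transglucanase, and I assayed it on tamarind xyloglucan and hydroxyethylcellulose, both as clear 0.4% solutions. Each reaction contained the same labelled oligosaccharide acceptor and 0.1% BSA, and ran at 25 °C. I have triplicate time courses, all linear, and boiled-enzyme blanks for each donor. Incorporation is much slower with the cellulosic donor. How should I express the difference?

Report a simple ratio of rates from the data you have.

A low rate on a cellulosic donor needs extra work when that donor is insoluble, as paper and cotton are. The enzyme probably sticks to the fibres and reaches few chains, and 0.1% BSA can be too little to prevent this. You would then titrate BSA into the percent range on both donors and measure enzyme retention before interpreting the ratio. Your hydroxyethylcellulose is in solution, however, so neither reaction contains fibres, and your mix is suitable.

1. Subtract the matching boiled-enzyme blank at every time point.
2. Fit a slope to each replicate time course and divide it by the amount of enzyme used.
3. Divide the mean hydroxyethylcellulose rate by the mean xyloglucan rate, carrying through the uncertainty in both.
4. State the donor concentration, acceptor, pH, temperature and BSA concentration beside the result.

You can conclude that, under these conditions, the enzyme uses xyloglucan more readily. Name the other donor in full, since a result for hydroxyethylcellulose does not describe native cellulose.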